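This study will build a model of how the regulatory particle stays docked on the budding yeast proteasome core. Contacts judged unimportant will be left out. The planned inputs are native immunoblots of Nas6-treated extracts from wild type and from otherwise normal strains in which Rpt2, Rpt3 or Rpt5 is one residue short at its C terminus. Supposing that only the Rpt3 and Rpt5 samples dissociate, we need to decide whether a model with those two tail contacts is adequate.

No tail will be omitted on the strength of a one-residue deletion. That change exposes the contributions of Rpt3 and Rpt5 but can leave Rpt2 looking like wild type. Removing the entire three-residue HbYX motif of Rpt2 reveals a real, weaker sensitivity to Nas6. The planned inputs alone could therefore assign zero to a contact that helps hold the complex together.

1. We will add strains lacking all three residues of each motif, so that the tails are compared through equivalent, complete deletions. Each leaves enough 26S to assay in budding yeast.

2. Extracts will be made in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP, and will receive 0, 0.1 or 1 μM Nas6. To resolve the Rpt2 negative, both Rpt2 alleles, wild type and the sensitive Rpt5 strain will also be compared at 0, 1 and 10 μM.

3. Control samples will receive ATPγS ahead of Nas6, which nearly eliminates dissociation, or Rpn14 in place of Nas6. Hsm3 is excluded because it disrupts wild-type complexes too.

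4. We will quantify immunoblots of 4% native gels, as peptidase activity can underreport assembly. The assembled fraction will be the core signal in 26S bands divided by the total core signal in the lane.

5. The response will be the untreated assembled fraction minus the treated fraction, compared with the same difference in wild type. Baselines will be reported separately, because both kinds of Rpt3 mutant contain excess free particles before treatment.

6. We will not enter a residual tyrosine contact as an established feature of the shortened Rpt2 tail. Such a grip might explain its resistance, but so might a defect below detection.

If neither Rpt2 allele responds while Rpt5 does, the contact will remain unresolved until affinity or gating is measured. If the full deletion responds, alone or together with the shorter one, the model will retain all three tail contacts.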